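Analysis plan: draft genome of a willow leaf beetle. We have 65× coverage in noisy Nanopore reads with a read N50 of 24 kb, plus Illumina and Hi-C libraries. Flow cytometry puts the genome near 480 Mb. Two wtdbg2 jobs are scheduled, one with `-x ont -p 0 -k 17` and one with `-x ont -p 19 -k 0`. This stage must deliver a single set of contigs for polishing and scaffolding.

Simply advancing the higher-scoring assembly could discard genes and joins found only in the other. Our jobs use ordinary and homopolymer-compressed k-mers, which probably detect different overlaps, so a merge may surpass both.

1. We will run BUSCO identically on both and compare gene identifiers. The number complete only in the weaker run, divided by the number searched, roughly caps the completeness gain.
2. We will align the drafts to find contigs spanning each other's breaks.
3. Unless the weaker run adds neither genes nor joins, we will run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50.
4. At equal polishing, the merge must beat both inputs in completeness and contiguity, with plausible size and little extra duplication. False joins also raise N50.

Because support for merging comes from one aphid genome, a Flye assembly will also compete. The chosen draft will be polished, purged of haplotigs, checked against Illumina k-mers and corrected with Hi-C.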